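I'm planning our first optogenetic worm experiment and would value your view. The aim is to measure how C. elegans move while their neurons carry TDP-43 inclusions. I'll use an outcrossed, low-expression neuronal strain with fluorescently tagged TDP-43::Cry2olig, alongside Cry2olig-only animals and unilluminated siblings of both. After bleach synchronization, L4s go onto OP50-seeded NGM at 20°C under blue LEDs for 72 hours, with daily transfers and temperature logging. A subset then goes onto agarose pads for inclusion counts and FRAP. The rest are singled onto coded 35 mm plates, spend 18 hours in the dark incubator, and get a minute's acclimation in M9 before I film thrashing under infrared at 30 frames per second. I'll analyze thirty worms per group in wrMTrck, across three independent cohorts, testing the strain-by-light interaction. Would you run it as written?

What we need at the moment of filming is a worm whose neurons still contain inclusions, so let's put the protein on a timeline. Blue light drives Cry2olig into clusters, concentrating the attached TDP-43. Over 72 hours, some clusters may mature into stable assemblies while others remain dependent on light. We count them and perform FRAP at that point, then film different animals after 18 hours in darkness.

During that gap, Cry2olig relaxes, and its clusters disperse over roughly tens of minutes. TDP-43 interactions might hold mature inclusions together, but the protein could also dissolve, return to the nucleus or be degraded; labs report mixed results on whether such inclusions clear in darkness. Poor FRAP recovery would not settle this, since little exchange over minutes does not establish survival overnight. Normal thrashing could then reflect recovery, while poor thrashing could reflect lasting damage from inclusions that have gone. Neither would necessarily describe movement while inclusions are present.

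Other concerns hold up less well. Blue light can heat and stress worms, but we log temperature, and illuminated Cry2olig-only animals account for general effects of light and clustering. Unilluminated siblings cover the burden of the transgene itself. Daily transfers keep food available and progeny out of the cohort. Infrared filming avoids provoking light avoidance, and a minute in M9 is too short for much dispersal. Worms do need time to settle after blue light, but that acute response should fade within minutes, so it doesn't justify an overnight wait.

I am fairly sure the dark interval puts the central interpretation at risk, although these particular inclusions might prove stable. I would run it with two changes. First, we keep the singled worms under their assigned lighting, finishing the 72 hours on the coded plates, and give every group the same brief dark rest, roughly ten minutes, before filming. Second, we take the imaging subset at that same point, counting inclusions promptly and before FRAP, so that the counts describe the state of the animals we film.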